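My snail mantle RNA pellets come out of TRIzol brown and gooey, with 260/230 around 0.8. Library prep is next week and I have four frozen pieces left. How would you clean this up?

That is most likely mucus polysaccharide and pigment coprecipitating with your RNA. I would try lithium chloride on an existing prep before using more tissue.

- Dissolve the pellet, spin out insoluble material and add LiCl to 2.5 M. Leave overnight at -20 °C, spin cold at full speed for 20 minutes and wash twice with 75% ethanol.
- If it stays brown, use a Zymo OneStep PCR Inhibitor Removal column, since melanin inhibits reverse transcriptase.
- If you must re-extract, use one piece, at most 50 mg per ml of TRIzol, and spin out debris before adding chloroform. Precipitate with 0.25 ml each of isopropanol and 0.8 M sodium citrate/1.2 M NaCl. CTAB extraction is the fallback.

Aim for 260/230 above 1.8, quantify by Qubit and check integrity. Mollusc 28S often splits, so judge the trace rather than the RIN.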